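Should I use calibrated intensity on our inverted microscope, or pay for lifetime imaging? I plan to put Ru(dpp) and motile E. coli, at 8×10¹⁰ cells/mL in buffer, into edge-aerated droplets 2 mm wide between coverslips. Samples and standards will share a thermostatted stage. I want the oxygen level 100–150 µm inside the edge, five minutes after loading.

Best answer: The dye's temperature sensitivity is the familiar objection, but your shared stage covers it.

Intensity can also mislead when intervening material changes the light and the target gets the blame, as when blood absorption masquerades as calcium signals in a mouse brain. In droplets like yours, cells in the anoxic centre settle and dim the dye above them, which reads as oxygen.

For that to affect your answer, the sediment must lie beneath the place you measure. At your density, the motile shell initially extends about 300 µm inward. Your strip sits well within it, where cells remain vertically mixed. A core may well form, but its pixels never enter your result.

Use your own microscope. Average the background-corrected intensity in the strip, divide by the air-saturated value, and read oxygen from your calibration.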